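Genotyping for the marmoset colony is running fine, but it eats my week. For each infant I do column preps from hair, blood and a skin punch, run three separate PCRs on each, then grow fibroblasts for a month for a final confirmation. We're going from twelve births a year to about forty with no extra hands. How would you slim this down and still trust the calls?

I'd move to one hair root sample and one duplex qPCR per infant, and keep fibroblasts for exceptions. Blood and untreated skin are the first things to drop, since marmoset littermates share blood stem cells and a wild-type infant can test positive in both.

1. Pluck two tubes of 10 to 20 hairs with visible bulbs, using clean forceps for each animal. Freeze one as a backup.
2. Digest the roots in about 50 µl of PCR-compatible proteinase K buffer at 56°C for an hour, heat at 95°C for ten minutes, and use 2 µl.
3. Run the transgene and a single-copy host gene together, in duplicate. Batch monthly with a known hemizygote, a wild type and an extraction blank.
4. Call positives when the normalised signal matches the hemizygote, and negatives only when the host gene amplifies well. Weak signals may be twin cells or contamination, so repeat those from the backup with a column prep.
5. Reserve skin punches and culture for founders, unresolved calls and future breeders. Freeze, thaw and reculture the fibroblasts for at least five days before PCR to deplete blood-derived cells.
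6. Before pairing a male, confirm him by PCR on sperm DNA too. Sperm fluorescence is no substitute, as a noncarrier with a transgenic twin may show it.

Before switching, test 15 to 20 previously typed animals blind, including wild types with transgenic twins. If crude lysates prove erratic, one column prep from hair still saves most of the work. If your three PCRs check different parts of the construct, run the full set on breeders only.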